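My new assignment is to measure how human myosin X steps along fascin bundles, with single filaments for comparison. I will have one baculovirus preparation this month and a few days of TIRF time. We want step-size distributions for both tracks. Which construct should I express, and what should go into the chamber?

My instinct is to cut off the tail and add a zipper. The motor autoinhibits, and a coiled-coil Kd of 0.6 µM implies about 2% dimer at imaging concentration. But that reasoning would cost me a usable native motor. Full-length human myosin X walks after fresh dilution, with no cargo added, often enough for step measurements on both tracks.

So I will co-express the whole protein with calmodulin, with monomeric mWasabi at its N-terminus, and keep it near 10 µM. Once each chamber is ready, I will dilute to 7 nM and load straight away. The buffer needs 0.5 µM calmodulin and 50 mM KCl at pH 7.0, and the stage should be at 30 °C. I will locate runs at 1 mM ATP, then use 2 µM ATP to separate individual steps.

If my preparation glides actin but gives no runs, I can fall back on residues 1–938 with a flexible 19-residue linker and a leucine zipper, which takes similar steps. This month's preparation goes to the full-length protein.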